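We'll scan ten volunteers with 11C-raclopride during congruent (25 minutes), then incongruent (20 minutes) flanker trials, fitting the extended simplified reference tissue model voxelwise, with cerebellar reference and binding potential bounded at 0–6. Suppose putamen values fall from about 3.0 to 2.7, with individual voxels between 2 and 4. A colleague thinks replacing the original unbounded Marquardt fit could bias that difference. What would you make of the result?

Your colleague's mechanism is real when estimates run into a limit. A bound then cuts off one tail of the distribution, and it could do so unequally if one condition is noisier. That can matter in low-binding tissue, where estimates approach zero, or in unstable fits that run off to very high values. Your putamen voxels lie between 2 and 4, at least two units from either limit. At an interior minimum the constraint is inactive, so bounded and Marquardt fits of the same model with the same weights should agree to numerical tolerance. Producing a shift of 0.3 would need substantial clipping or convergence to different minima, and your values suggest neither. Refitting a subset without bounds would confirm this cheaply.

I would also consider what the model was built for. It relies on a reference region with negligible specific binding and approximately one-compartment tissue kinetics, and raclopride in putamen against cerebellum suits it reasonably well. However, it was developed with longer bolus-plus-infusion scans, which constrain each binding potential better than your 25- and 20-minute periods. Any time-dependent misfit will follow your fixed task order. An error of a few percent is plausible and would affect the size of the change, although it would have to reach 10% to erase it. A congruent-only scan would measure that drift, which would be the same under either algorithm.

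I would report a fall in fitted putamen binding potential of about 0.3, or 10%, and would not attribute it to the bounded fit. It is in the direction expected if dopamine release increases during incongruent trials, with the strength of that attribution depending on the no-switch comparison. Keep the bounds, state them in the methods, and note that no putamen estimates approached them.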